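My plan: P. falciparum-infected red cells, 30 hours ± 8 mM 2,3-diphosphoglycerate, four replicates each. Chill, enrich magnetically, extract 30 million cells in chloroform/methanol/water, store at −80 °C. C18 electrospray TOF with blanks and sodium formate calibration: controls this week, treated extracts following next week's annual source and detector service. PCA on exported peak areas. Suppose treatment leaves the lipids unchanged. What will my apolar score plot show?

Your cells spend 30 hours in culture, then sit chilled and pass through a magnet before solvent stops their metabolism. Lipid turnover during that wait should be slow and shared by both groups. Once extracted, the treated lipids may wait an extra week, but oxidation in sealed tubes at −80 °C should be slight.

Their histories really diverge at the electrospray. Control lipids enter a source carrying a year's wear, while treated lipids meet a cleaned source and a serviced detector. Transmission, adduct balance, fragmentation and gain can all shift, plausibly changing areas by tens of percent as a rough estimate. Because hundreds of peaks move together, even shifts comparable to replicate scatter can dominate a PCA. Sodium formate corrects the mass axis and blanks reveal background, but neither corrects response. Total-area normalization would remove only the uniform part.

Your score plot will most likely show two separate clusters, probably along PC1, despite unchanged lipids. Treatment and service coincide completely, so no analysis of those runs could disentangle them. Keep all eight extracts frozen and run them interleaved in one sequence after the service, with conditioning injections, pooled quality controls and lipid internal standards. The groups should then overlap.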